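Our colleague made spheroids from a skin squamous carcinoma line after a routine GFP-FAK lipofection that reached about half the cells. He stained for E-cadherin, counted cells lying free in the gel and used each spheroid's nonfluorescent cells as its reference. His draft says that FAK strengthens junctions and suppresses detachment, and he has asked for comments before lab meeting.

This conclusion could be backwards. If FAK weakens junctions in surrounding cells, expressers will look cohesive while the spheroid sheds more overall.

He should repeat the experiment alongside reporter-only spheroids of similar size and transfection rate. For the entire population, then positives, then negatives, he should report the test detachment fraction minus its control counterpart. E-cadherin needs the same subtractions at matching positions and microscope settings.

FAK's influence on neighbors rests mainly on descriptive imaging, so claiming it would require scoring marked, never-transfected cells mixed into each kind of spheroid.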